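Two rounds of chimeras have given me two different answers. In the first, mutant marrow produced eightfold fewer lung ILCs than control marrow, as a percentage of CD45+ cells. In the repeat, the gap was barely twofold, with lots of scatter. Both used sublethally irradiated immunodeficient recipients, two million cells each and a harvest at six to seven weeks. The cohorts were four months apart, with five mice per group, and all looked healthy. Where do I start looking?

Start with donor engraftment in each mouse. My best bet is uneven engraftment in round two, since sublethal irradiation leaves host marrow competing and your CD45+ denominator includes both sources.

Plot individual mice from both rounds on a log scale, as donor ILCs per lung if you have counts. If the controls fell and scattered, suspect the transplant or digest. If they held steady while the mutants rose, look at the donors and host contamination.

I'd check these in order:

- Engraftment may have varied through partly missed injections, marrow viability or irradiation. See whether low ILC numbers track with low donor B cells or another lineage the mutation spares. Next time, log injection quality and bleed at four weeks, with an exclusion threshold set beforehand.
- The readout may have shifted. Extra neutrophils, recovering T cells or a new collagenase lot can all move the percentage. Regate both rounds alike, compare yields and viability, and use counting beads in future.
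- Host ILCs may be masking the gap. Rag-only knockouts retain ILCs that can survive irradiation, so confirm the host genotype. Even Rag2/Il2rg lungs can hold a few immature Lineage- CD127+ cells, some Gata3-high, which could inflate a low mutant count. These aren't seen in every colony, so check your own irradiated no-transfer controls. They lack ST2 and CD25, so if donor and host share a CD45 allele, require both markers when counting ILC2s. Ideally, use hosts with a congenic marker distinct from every donor.
- The donors may have differed. Confirm genotype, age and sex, and use littermate controls. With one donor per genotype, each round is really a single biological comparison.
- Reconstitution may still be rising at six to seven weeks. If the mutant is merely slow, a week could narrow the gap, so fix the harvest at one point between eight and ten weeks.

Both rounds point the same way, so the defect may well be real, with its size uncertain. Test the genotype-by-experiment interaction on log values before concluding that they disagree.

If the old files don't settle it, make round three a 1:1 competitive chimera with congenic wild-type marrow, using at least three donors per genotype and two or three hosts each. That cancels most injection and digest variation and tests whether the defect is cell-intrinsic.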